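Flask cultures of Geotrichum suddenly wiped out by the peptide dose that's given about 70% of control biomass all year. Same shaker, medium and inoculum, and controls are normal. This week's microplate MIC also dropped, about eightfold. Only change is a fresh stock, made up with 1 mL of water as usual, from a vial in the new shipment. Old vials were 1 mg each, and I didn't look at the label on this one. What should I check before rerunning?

Read the label on the new vial first. My bet is that it held 5 or 10 mg, making your stock five or ten times too strong. Either would fit an eightfold MIC shift on a twofold dilution series, and would explain the flasks. If the vial is gone, check the packing slip or ask the supplier.

If the mass is larger, recalculate the concentration, dilute to your usual strength and relabel any aliquots. The stock should be fine to use, provided it dissolved completely.

If it does say 1 mg, compare the two certificates of analysis for peptide identity, terminal modifications, purity, counterion and net peptide content. Net versus gross weight usually accounts for less than twofold, so a misfilled vial or a different product would be more plausible. You can check concentration by A280 if the peptide contains tryptophan or tyrosine, or otherwise by HPLC peak area against the old lot. If the concentrations match, ask for mass spectrometry on both lots, since the old one may have been partly degraded or oxidised.

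Before committing flasks, run one MIC plate with the corrected stock, alongside old stock if any remains. Once it is within one dilution of your usual value, rerun at half, one and two times the normal dose, because partial inhibition is sensitive to small concentration differences.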